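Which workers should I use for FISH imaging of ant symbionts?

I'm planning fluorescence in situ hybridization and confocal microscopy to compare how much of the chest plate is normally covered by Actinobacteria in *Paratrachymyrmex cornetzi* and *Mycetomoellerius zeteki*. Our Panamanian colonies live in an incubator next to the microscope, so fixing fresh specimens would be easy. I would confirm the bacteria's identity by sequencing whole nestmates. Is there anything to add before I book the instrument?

**Best answer**

Captive fungus-farming ants can have bacteria on their plates that are not found there in the wild. In *M. zeteki*, this is a recurring finding for *Amycolatopsis*, and it goes for *Pseudonocardia* as well, albeit on slim evidence. Your probe could light up real cells and still give the wrong picture of normal coverage.

Sequencing whole nestmates would not catch the error. Wild *M. zeteki* can carry gut *Pseudonocardia* nearly identical to those abundant on *P. cornetzi* plates. You could image one bacterium and name it after another that lives inside the ant.

I would do the following.

1. Take fixative to the field and fix workers at collection, including both newly emerged ants and foragers. This is the main change, because it excludes anything that appears only in captivity.

2. Preserve nestmates for DNA at the same time. Dissect their plates and guts and sequence them separately, with blanks. Don't culture first, as growth on agar won't reflect abundance on the ant.

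3. Image with a nonsense-probe control, since cuticle autofluoresces, and use the plate sequences to identify what you see. A dark plate can still hide sparse cells and says nothing about other body surfaces.

4. Check your results against only those published records that identified bacteria by sequencing freshly collected field cuticles. Some papers will be too vague to classify.

If you want incubator ants for follow-up work, compare them with field-preserved workers from the same few colonies, sequencing plates, remaining cuticle and guts separately. Where *Pseudonocardia* agrees in sequence, location and rough relative abundance, those colonies can stand in for its presence and location. Otherwise, stay with field ants. The stability of native strains in Panamanian *Acromyrmex* cannot be assumed for either of your genera.

Since you want natural coverage, collect first and book the confocal for the field-fixed workers.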